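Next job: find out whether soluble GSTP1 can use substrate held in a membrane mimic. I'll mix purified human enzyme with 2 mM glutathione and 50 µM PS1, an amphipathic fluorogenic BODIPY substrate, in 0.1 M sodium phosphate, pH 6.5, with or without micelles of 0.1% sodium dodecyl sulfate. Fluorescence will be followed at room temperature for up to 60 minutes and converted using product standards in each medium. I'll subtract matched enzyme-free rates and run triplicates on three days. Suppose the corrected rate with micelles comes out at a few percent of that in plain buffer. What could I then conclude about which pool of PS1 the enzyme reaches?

Start with how the detergent is distributed. Your 0.1% SDS is about 3.5 mM. Its critical micelle concentration is around 8 mM in water but falls to roughly 1–2 mM in this buffer, so you will have micelles. About 2 mM micellar detergent, at roughly 70–80 molecules each, gives some 25 µM micelles, or about two PS1 molecules per micelle. They could plausibly hold most of the substrate, and a rate of a few percent would look just like an enzyme restricted to the aqueous remainder.

However, those micelles coexist with 1–2 mM free dodecyl sulfate, which is a protein denaturant at that concentration. Your enzyme is presumably at nanomolar to low micromolar levels, so detergent is in at least a thousandfold excess and will not be used up by binding. GSTP1 needs its folded dimer and has a hydrophobic site that accepts anionic amphiphiles, so both inhibition and unfolding are likely. I would expect activity to be lost within seconds to minutes, against a measurement lasting up to an hour. A loss of 95% or more is entirely plausible and would produce your result whichever pool the native enzyme can reach. Product standards correct the fluorescence yield and enzyme-free blanks correct the spontaneous reaction, but neither shows that the enzyme is still working.

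You could therefore conclude nothing about which pool GSTP1 reaches, because the likeliest explanation is that SDS has inactivated it. Check this by assaying glutathione conjugation of 1-chloro-2,4-dinitrobenzene, which stays substantially aqueous, in the same SDS medium over the same period. Then switch to phosphatidylcholine liposomes, or a mild nonionic detergent, in which that control shows retained activity. Vary the lipid concentration at fixed PS1 and measure partitioning independently. Rates that track free PS1 would support use of the aqueous pool, while rates clearly above that prediction would suggest access to bound substrate.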